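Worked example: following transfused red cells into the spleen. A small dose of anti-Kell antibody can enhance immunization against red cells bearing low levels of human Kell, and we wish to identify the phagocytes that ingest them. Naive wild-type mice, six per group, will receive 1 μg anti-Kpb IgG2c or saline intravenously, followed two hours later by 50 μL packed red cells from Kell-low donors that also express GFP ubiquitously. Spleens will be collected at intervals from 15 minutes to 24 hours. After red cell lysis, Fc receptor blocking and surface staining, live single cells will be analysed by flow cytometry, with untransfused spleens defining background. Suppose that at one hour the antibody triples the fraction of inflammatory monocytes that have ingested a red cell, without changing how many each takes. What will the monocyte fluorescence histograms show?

Let's follow the GFP. It starts in the donor red cell cytoplasm, and we inject roughly half a billion of these cells. Most keep circulating, while some go to the liver or to splenic macrophages. Any donor leukocytes carried along are also green, but they should be scarce, much brighter and similar in both groups.

Could GFP, as a foreign protein, alter the response? It could supply helper T cell epitopes, but that takes days in naive mice, and we are looking at one hour. Both groups also receive the same GFP, so it is very unlikely to matter here.

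Next, a red cell meets a monocyte. If it only sticks to the outside, our lysis step should burst it, and the soluble GFP washes away. If it is swallowed, it is protected from lysis and its GFP stays with the monocyte. Preparation loses some firmly anchored macrophages, but monocytes are recovered comparatively well.

Inside the phagosome, acid dims GFP and proteases eventually destroy it. To shift our histogram, antibody-mediated uptake would have to change that fading substantially within the first hour. Some dimming is plausible, but with ingestion still under way, many meals will be recent. Fading matters much more towards 24 hours, when a negative cell may simply have finished digesting.

Finally, the cytometer records each monocyte's remaining GFP on top of its autofluorescence. The number of cells that ate sets the area of the positive population, and the amount each ate sets its position.

So we expect a large negative peak overlying the untransfused background, plus a GFP-positive peak or shoulder with about three times the area in antibody-treated mice, at about the same intensity. For illustration, 2% positive would become 6%, with the negative peak shrinking accordingly. The median among positive cells stays about the same, while the mean across all monocytes rises.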